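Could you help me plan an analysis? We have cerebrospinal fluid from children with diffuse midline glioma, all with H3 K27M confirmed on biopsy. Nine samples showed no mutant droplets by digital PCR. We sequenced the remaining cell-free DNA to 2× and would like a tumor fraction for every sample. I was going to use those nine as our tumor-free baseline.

Build your baseline from independent samples: noncancer fluid withheld from the normalization panel, and fluid from patients whose low burden is established by other evidence. Process them identically to find your floor. Copy number estimates in plasma sometimes stall around 5% and often reach zero despite tumor DNA being present, and spinal fluid needs its own check.

Your nine cannot define that floor, because a sample negative at K27M can still contain substantial tumor DNA. Treat any scoring far above the controls as plausibly real, and compare its gains and losses with the biopsy.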